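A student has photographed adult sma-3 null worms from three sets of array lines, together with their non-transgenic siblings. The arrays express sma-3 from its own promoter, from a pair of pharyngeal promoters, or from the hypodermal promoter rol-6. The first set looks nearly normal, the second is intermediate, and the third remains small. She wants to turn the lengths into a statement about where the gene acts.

Let siblings have mean length L, and let an array add d. Carriers then average L + d, so percentage gain is G = 100d/L = 100 × (carrier mean / sibling mean − 1). Calculate it per line once all animals are laying.

The increment d depends on the tissue's capacity to promote growth, the promoter's delivery of Smad, and Smad activity elsewhere. Hence G = 0 cannot establish that the capacity is absent. The other two factors must be varied.

First, change delivery by using elt-3, the preferred hypodermal driver. Both rol-6 and dpy-7 can supply enough collagen to rescue a cuticle mutant yet fail with a Smad. Gaps in expression during the molting cycle are one untested explanation.

Second, change activity elsewhere by co-injection, and calculate:

Δ = G(pharyngeal drivers + rol-6) − G(pharyngeal drivers).

Gains need not be additive, so Δ can be large when G(rol-6) is zero. A positive Δ across several lines suggests that hypodermis can contribute, without proving necessity.

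This reasoning cannot guarantee the promoter ranking, on which reports conflict. Test it with the cassette and allele held constant.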